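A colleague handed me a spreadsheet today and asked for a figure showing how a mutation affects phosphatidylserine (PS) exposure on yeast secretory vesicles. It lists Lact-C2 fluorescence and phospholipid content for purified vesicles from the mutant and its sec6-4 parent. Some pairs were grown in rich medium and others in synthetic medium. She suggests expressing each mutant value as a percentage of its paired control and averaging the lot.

Pairing looks reassuring, but division only cancels factors that multiply the signal. These vesicles also have an added fluorescence that owes nothing to PS, and its size depends on what the cells grew in. It may make up about two-thirds of the parent's reading in synthetic medium and much less in rich medium. The proposed average would mix losses understated by different amounts, with near-complete loss possibly looking mild.

What the sheet lacks is a PS-free sample, and those rough sizes are too weakly supported to stand in for one. I will ask for new preparations with sec6-4 cho1Δ expressing the same probe, grown beside the other two strains in whichever medium we use. All should receive 1 mM ethanolamine, which cho1Δ needs.

For each preparation, I will express mutant and cho1Δ fluorescence per phospholipid as fractions of the parent's, r and b, and plot (r − b) / (1 − b) with its uncertainty. The legend should say that equal background and linearity are assumed. If the controls overlap, I cannot estimate exposure.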